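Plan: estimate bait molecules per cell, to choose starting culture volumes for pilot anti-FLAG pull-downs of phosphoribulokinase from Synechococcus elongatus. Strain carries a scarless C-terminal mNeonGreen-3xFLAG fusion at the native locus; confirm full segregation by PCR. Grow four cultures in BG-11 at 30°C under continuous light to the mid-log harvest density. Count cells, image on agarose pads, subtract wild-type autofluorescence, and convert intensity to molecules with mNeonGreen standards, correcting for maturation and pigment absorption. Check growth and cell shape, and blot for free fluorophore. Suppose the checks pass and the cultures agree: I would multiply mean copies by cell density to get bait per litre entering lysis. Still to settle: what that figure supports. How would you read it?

Choosing a pilot culture volume requires only an estimate good to within roughly two- or threefold, so a hidden error matters only if it is large.

The obvious optical problems in a cyanobacterium are pigment fluorescence and absorption, and both are corrected, as is incomplete maturation. Multiple chromosome copies could leave untagged alleles, but the segregation PCR covers that. Cleaved mNeonGreen would inflate the count, but the blot would reveal it. A calibration error shared by all four cultures would survive their agreement, although with standards of the same fluorophore it is unlikely to change the scale of a pilot.

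Phosphoribulokinase also joins a complex with CP12 and glyceraldehyde-3-phosphate dehydrogenase in darkness, so its signal could redistribute while cells sit on a pad. That would change its location much more than its whole-cell intensity. The tag might alter abundance without affecting growth or shape, but the same tagged strain supplies the pull-down, making its abundance the relevant one. Measuring at the intended harvest density under the same lighting also avoids extrapolating between growth states.

A pull-down could still disappoint because of incomplete breakage, poor epitope access or losses during washing, none of which imaging can detect. Those losses occur after the point being estimated, however, and finding them is the purpose of the pilot. As a rough illustration, ten thousand copies per cell at a hundred million cells per millilitre would give about 1.7 nanomoles per litre, which can be compared with bead capacity and the amount needed for detection.

None of these risks is likely to undermine the stated use, so the work can go ahead as planned with good confidence. The figure estimates total tagged bait per litre entering lysis under these conditions. It sets an approximate ceiling on recovery and is a sound basis for choosing starting volumes.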